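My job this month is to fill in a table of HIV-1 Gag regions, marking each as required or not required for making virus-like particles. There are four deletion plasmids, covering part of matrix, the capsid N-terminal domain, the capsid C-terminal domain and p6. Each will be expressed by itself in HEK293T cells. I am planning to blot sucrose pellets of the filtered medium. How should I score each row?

Release and assembly need separate columns. Bands and images agree for several Gag mutants, but the capsid N-terminal deletion breaks that pattern in these cells. It gives a pellet band even though the cells carry dense membrane patches and no recognizable particles. I can't tell from a gel whether another of my deletions does likewise.

The negative rows are simpler. With good cellular expression and a working full-length control, a missing band means poor release of normal-sized particles.

Every row with a band needs thin-section electron microscopy. I'll fix the producer cells at 48 hours in 2.5% glutaraldehyde, including full-length Gag and empty vector, and inspect 60–80 nm sections at 50,000×. If full-length Gag shows no spheres of roughly 100 nm, I start again. Otherwise, a mutant with only patches gets the entry "pelletable Gag released, assembly abnormal." To add "no particles released," I would first have to image its pellet and the control pellet, both resuspended without detergent.

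I'll write "not required" only where the band comes with spherical buds and free particles.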